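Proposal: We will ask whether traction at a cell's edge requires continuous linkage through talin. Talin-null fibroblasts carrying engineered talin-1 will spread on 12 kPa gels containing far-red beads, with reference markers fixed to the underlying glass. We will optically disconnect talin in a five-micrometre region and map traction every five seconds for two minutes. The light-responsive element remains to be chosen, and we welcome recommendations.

Review: Stage drift often troubles traction maps, but the markers on the glass let you correct it. My concern is the requirement for a loaded connection to fail on cue. It is tempting to think that force will finish whatever a trigger starts. When it doesn't, the structure goes on working, and the investigator credits some other support.

Here, persistent traction would be attributed to a talin-independent pathway. That is a real risk with the obvious candidates, PhoCl and PhoCl2c. Inserted in talin, neither collapses cells under prolonged 405 nm light at roughly 1,000 mW/cm², and the occasional retraction at that exposure probably reflects light damage. The failure has no known explanation, so I see no sound basis for engineering around it.

Please specify AsLOV2-Zdk2. Although noncovalent, it has a mean dark lifetime of about 170 seconds at 11 pN, and it responds to about one three-hundredth of that intensity. Divide talin after residue 447, with mCherry–AsLOV2 following the head and Zdk2–YPet preceding the rod. Choose V416L, which rebinds about three times more slowly than wild type and still ruptures only near 22 pN.

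Show that the two chains restore spreading in darkness. Then deliver repeated 458 nm pulses, beginning near 3 mW/cm², and keep 488 nm light out of the imaging. An identically lit, light-insensitive AsLOV2 control should maintain traction. Interpret each map only after seeing the rod signal move inward from the head.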